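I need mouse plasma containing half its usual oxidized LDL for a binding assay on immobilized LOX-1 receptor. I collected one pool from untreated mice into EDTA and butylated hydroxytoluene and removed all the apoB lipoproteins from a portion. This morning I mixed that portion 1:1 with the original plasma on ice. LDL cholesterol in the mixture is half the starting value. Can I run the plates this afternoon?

Most people would take halved LDL cholesterol to mean halved oxidized LDL, and here that is right. The inference can fail when a drug lowers LDL inside a living animal, where the remaining particles may become more heavily oxidized and cancel the reduction. You lowered it after collection, in cold plasma protected against oxidation, so you have the same kind of particles at half the concentration.

Label the mixture as 50% and run it today beside the original pool, using equal volumes and your usual blanks.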